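Anyone fitting X-ray peaks at their native positions might decide that muscle embedded in Technovit 9100 resin has no order left. Actually, its delicate filament lattice can survive, shrunken, while tough collagen's peaks disappear for reasons unknown. A processed sample records its treatment as well as its biology.

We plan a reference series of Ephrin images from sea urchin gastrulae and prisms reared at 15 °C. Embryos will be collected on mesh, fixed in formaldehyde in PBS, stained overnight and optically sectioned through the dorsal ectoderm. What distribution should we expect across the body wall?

Every image will pass through the same chemistry, so anything it removes will be consistently absent. Expect convincing ectodermal cell bodies, our counterpart of the surviving lattice. Missing, like the collagen peaks, will be the basal cytonemes, thin projections that hold most Ephrin signal. The series would wrongly show a ligand confined to the epithelium.

Buffered formaldehyde, seawater formaldehyde and methanol all lose cytonemes. Preserve them with PEM fixative:

1. Make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Test this starting recipe on spare embryos with phalloidin.
2. Remove the seawater, whose calcium consumes EGTA.
3. Fix in at least 20 volumes for 20 minutes at room temperature.
4. Wash gently, stain, and image at least 15 µm into the blastocoel, checking that Ephrin-positive threads contain actin.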